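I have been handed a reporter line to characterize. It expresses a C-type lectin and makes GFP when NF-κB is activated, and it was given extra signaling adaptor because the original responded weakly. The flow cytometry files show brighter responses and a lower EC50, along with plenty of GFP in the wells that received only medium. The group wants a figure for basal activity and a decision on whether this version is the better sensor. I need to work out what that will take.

My first thought is to call the medium-only signal spontaneous, but those wells are full of glycans. Every cell is coated in them, and extra adaptor can turn weak binding into visible GFP. My working hypothesis should be that the lectin recognizes the culture itself.

I will compare parental, receptor-only, adaptor-only and double-expressing cells. Equally bright parental cells would rule out my explanation, while receptor dependence would still leave binding unproven.

The decisive step is competition with a monosaccharide that occupies the receptor without clustering it. For a mannose binder such as dectin-2, I need cultures in 25 mM mannose, 25 mM galactose and ordinary medium. Old GFP clears slowly, so I will allow about 48 hours, then run a 16-hour mock stimulation in the same media before cytometry. Mannose can affect metabolism, so I must also check that it spares an unrelated response, such as dectin-1 signaling.

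A mannose-specific drop would let me report likely self-recognition, though the glycans could be on the same cell, on neighbors or in serum. Whatever remains could be incomplete competition, lingering GFP or spontaneous signaling. Evidence for this explanation is narrow, so our line needs its own test.

Brightness and EC50 cannot settle which sensor is better, because sensitization can increase the overlap between doses. For each line, I will do the following.

1. I will collect about 100,000 cells across nine or ten doses, from zero to saturation.
2. I will bin fluorescence and calculate mutual information as H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. Maximizing over dose probabilities gives channel capacity.
3. Since sparse bins inflate capacity, I will resample at several sizes N, regress capacity on 1/N and take the intercept.
4. I will choose a bin count where estimates plateau and shuffled data give nearly zero bits.
5. I will explain any difference by comparing signal power, the variance of per-dose means, with noise power, the mean of per-dose variances.

If capacity has fallen, our brighter line is worse at distinguishing doses.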